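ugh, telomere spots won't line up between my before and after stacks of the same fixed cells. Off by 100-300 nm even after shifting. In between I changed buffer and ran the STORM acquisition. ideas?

My best bet is that the buffer change slightly shrank or swelled the nuclei, which a shift can't correct. Fixed cells still respond to salt and pH, and a 3% change moves a spot 5 µm from the center by 150 nm.

To check, align each nucleus separately on its telomere centroid and plot the leftover displacements. If they point inward or outward and grow with radius, it's a size change, and a per-nucleus affine fit should recover most of it. If inward, check the buffer's pH too, since old glucose oxidase mixes turn acidic and sudden acidification can shrink fixed nuclei within minutes. If the displacements are mostly in z, suspect the new buffer's refractive index and fit an axial scale factor. If they curl around a common center across the field, the dish rotated, so add rotation. Test any fit on spots you left out of it.

If the errors look random, compare with neighboring cells that never saw the STORM laser. Worse alignment in the imaged cells points to photodamage or bleached spots localizing poorly. Two consecutive stacks will show how much is just noise and drift.

Next time, postfix in 4% PFA for 10 minutes after labeling, clamp the dish, and equilibrate for 15 to 20 minutes in fresh, well-buffered STORM buffer before the first stack. Take both stacks in that buffer, sealed, with beads on the coverslip. If random errors persist, use the stack taken immediately before STORM as your reference.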